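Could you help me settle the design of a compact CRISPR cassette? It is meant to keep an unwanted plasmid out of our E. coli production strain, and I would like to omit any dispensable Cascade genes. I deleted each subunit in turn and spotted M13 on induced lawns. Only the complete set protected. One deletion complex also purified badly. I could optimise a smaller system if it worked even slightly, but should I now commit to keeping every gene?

Test the deletions by plasmid transformation before fixing the design. Plaque assays can show no protection from a complex that still reduces transformation severalfold, probably because successive infections swamp a partial defence. Poor purification does not prove inactivity either.

Build three plasmids on a backbone compatible with your resident constructs. Leave one empty, give one the protospacer and a functional PAM, and give the third the same insert with a known escape mutation. Induce cas and guide expression before making cells competent. Include the complete system and a no-spacer strain, and supply guides independently of processing for the Cas6 deletion.

Electroporate about 10 ng of each plasmid into separate aliquots from three or more independent batches. Calculate log10(empty/target efficiency) within each batch and subtract the no-spacer value. Expect about 2 for the complete system and no escape-plasmid reduction in any strain.

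Keep every deletion with a reproducible, target-specific reduction as a candidate for optimisation. The sensitivity advantage has narrow support, so confirm it in your setup with a known weak PAM.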